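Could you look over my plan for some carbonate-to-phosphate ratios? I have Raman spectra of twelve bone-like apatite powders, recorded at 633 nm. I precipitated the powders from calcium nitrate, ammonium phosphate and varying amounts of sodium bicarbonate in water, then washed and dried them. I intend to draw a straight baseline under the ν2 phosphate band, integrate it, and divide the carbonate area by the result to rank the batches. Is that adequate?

Yes, integrate as you propose. The ν2 area needs more care in actual bone, where the organic matrix adds a shoulder near 393 cm⁻¹ that must be fitted separately to keep it out of the mineral total. Your powders came from inorganic salts and water, so they contain no collagen to produce that shoulder. An organic component in a fit would have nothing real to describe.

Correct for any fluorescence, then draw your line between flat regions on either side of the band. Try 370–378 and 495–505 cm⁻¹, and overlay the spectra to confirm that these regions are clear. Integrate the entire envelope, including both maxima near 428 and 450 cm⁻¹, with identical limits for all twelve powders. Divide the carbonate area near 1070 cm⁻¹ by this value, and use several spots per powder to judge the scatter.

Record the width of the ν1 phosphate band near 960 cm⁻¹ as well. Relative ν2 area grows as crystallinity falls, so large differences in width between batches should be reported alongside your ranking.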